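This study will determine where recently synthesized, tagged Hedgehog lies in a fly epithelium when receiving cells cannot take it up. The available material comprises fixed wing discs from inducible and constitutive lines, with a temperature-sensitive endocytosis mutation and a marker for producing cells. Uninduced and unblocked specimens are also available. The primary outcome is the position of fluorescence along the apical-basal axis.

The primary analysis will use only discs in which induction and the block began together. Constitutive discs will be analysed separately, because their basal membrane accumulation may reflect pre-existing protein or greater dose, and will not determine imaging depth. New protein is expected to form apically biased puncta without basal buildup, so basal sampling would miss much of it. We will acquire full-depth stacks, lumen included, at approximately 0.5 µm intervals and select planes from XZ projections. Because support for the bias is qualitative, we will check it in every disc.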